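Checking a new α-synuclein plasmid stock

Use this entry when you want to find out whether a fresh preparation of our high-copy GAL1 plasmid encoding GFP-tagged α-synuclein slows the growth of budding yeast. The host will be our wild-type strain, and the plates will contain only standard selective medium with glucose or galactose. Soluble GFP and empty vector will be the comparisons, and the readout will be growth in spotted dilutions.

1. Note the host and medium. When fumonisin B1 or ELO3 deletion disrupts sphingolipid synthesis, overexpressed membrane-anchored GFP itself impairs growth and is a necessary control. These cells are untreated wild type, where it is harmless, so soluble GFP suffices.
2. Equalize culture densities and spot tenfold dilutions on both sugars, since glucose reveals unequal loading.
3. Score after 3 days at 30°C, using empty vector to show any cost of GFP expression.
4. Accept the stock if α-synuclein cells grow worse than soluble GFP cells on galactose only.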